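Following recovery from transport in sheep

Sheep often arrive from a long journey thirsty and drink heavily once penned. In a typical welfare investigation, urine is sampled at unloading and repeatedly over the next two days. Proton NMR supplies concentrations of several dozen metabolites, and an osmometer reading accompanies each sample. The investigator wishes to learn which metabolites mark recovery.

Correcting everything by osmolality can create spurious recovery markers. If urine becomes four times as dilute, any fixed value, whether background, noise or a placeholder for a missing peak, quadruples after division.

Each metabolite must therefore meet two conditions first. Its peaks must remain quantifiable in the palest urines, and its uncorrected concentration must fall with osmolality, giving a log-log slope near one. Examine this within sampling times as well, and use judgment, because no firm threshold has been established. Calculate concentration/osmolality only where both conditions hold. Study measurable compounds that resist dilution as raw concentrations.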